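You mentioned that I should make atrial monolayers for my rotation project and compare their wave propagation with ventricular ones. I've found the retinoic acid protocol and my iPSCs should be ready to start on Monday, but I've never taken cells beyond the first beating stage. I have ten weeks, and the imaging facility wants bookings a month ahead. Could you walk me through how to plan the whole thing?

Aim to map at about day 35, and book now for weeks 6 and 8, with week 9 as a reserve. Add a short week 5 session to practise on spare cells, and leave week 10 for analysis.

Start differentiations on Monday and again in weeks 2 and 3, mapping each at a similar age (add week 7 if you can). Split every batch, giving half the wells 1 µM retinoic acid in your protocol's window, usually around days 3 to 6, and half vehicle. Protect the retinoic acid from light. Expect beating by days 8 to 12, then feed RPMI/B27 with insulin three times weekly. If beating is patchy, lactate-select both groups for about four days, starting by day 12.

Replating is the tricky step, so practise with someone experienced. Replate both groups together around day 15, and by day 18, then let them age in their imaging dishes. Unpurified cultures moved after roughly day 20 can reconnect poorly and conduct unevenly. That cutoff is approximate and may differ for atrial cells, so check for smooth waves in your practice session.

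Dissociate gently with TrypLE and seed about 250,000 live cells/cm² on Matrigel, with 10 µM Y-27632 overnight. Make four to six sheets per type, saving cells to stain for cTnT, MLC2v and NR2F2.

Ask the facility now about dishes, pacing, 37°C heating and imaging FluoVolt at around 500 frames per second. Compare conduction velocity and action potential duration at the same pacing rate, since atrial cells usually beat faster. Expect shorter atrial action potentials. If voltage signals are weak, a calcium dye will still show propagation.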